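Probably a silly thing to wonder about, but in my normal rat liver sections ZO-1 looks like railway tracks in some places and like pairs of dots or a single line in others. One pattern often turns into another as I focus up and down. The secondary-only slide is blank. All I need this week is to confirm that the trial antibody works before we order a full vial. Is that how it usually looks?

Yes, that is just how ZO-1 looks in normal rat liver. Tight junctions seal both edges of each bile canaliculus, so one running along the plane of the section gives railway tracks. Cut across, it gives a pair of dots, and seen from the side, with one junction above the other or too close to resolve, it gives a single line. Canaliculi twist through the section, which is why the patterns turn into one another as you focus.

With that pattern and a blank secondary-only slide, I would order the full vial. Save a few images with the dilution, fixation and exposure noted, and ask for the same lot as the trial if it is available.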